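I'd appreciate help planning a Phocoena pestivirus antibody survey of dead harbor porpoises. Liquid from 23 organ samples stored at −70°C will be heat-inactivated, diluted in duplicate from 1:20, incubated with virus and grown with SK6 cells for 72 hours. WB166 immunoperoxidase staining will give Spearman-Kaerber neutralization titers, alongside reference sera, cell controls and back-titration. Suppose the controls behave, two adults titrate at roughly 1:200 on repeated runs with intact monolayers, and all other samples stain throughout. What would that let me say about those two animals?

You are testing organ liquid, which carries tissue breakdown products along with blood-derived antibody. That makes it worth asking whether something other than antibody could suppress the staining, either by harming the SK6 cells or by inhibiting the virus directly.

Your supposed results make that unlikely. Such interference is mainly a problem at the lowest dilutions, whereas these two samples would still neutralize at about 1:200, ten times beyond your starting point. Their monolayers are intact, so the missing stain is not due to missing cells, and heat inactivation removes complement activity. The other 21 samples are also carcass material handled the same way, yet they allow infection even at 1:20. A nonspecific inhibitor would have to be at least ten times stronger in just these two while leaving the cells unharmed. Antibody is a much better explanation, and the repeat runs and back-titration make a weak virus dose or pipetting error implausible.

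You could therefore report both porpoises as positive for neutralizing antibodies, indicating previous infection with Phocoena pestivirus or an antigenically close pestivirus. Because they are adults, maternal antibody is not a realistic source. Give the titers as approximately 1:200 in organ liquid, since serum values need not be the same. The result would show that both animals encountered the virus and mounted an immune response, although it would not date the infection or establish that they were still infected when they died.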